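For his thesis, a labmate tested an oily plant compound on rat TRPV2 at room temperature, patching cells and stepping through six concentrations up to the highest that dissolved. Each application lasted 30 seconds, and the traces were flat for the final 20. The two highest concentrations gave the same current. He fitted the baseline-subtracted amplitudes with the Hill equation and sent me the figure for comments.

Amplitudes read too early would understate the response and skew his EC50. That happens when a weak, barely soluble agonist opens rat TRPV2 over minutes, and the remedy is one drug-free ramp to about 60 °C followed by dosing at 42 °C. His traces, however, were flat for most of every application, and the curve reached its top. He already has steady-state measurements, so heating is unnecessary. I told him to keep the ordinary Hill fit and state the voltage and temperature in the legend.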